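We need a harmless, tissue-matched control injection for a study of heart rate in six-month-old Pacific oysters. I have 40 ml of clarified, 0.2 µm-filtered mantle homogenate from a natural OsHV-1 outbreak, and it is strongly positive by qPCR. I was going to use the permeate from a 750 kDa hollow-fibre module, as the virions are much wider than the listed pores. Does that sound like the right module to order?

Order 500 kDa instead. Despite the size difference, approximately 5% of the virus can cross a 750 kDa module, and from tissue like yours a twentyfold smaller dose may kill just as many animals.

Let infectivity decide whether the control is usable. Inject separate groups of susceptible oysters with permeate, homogenate and seawater. The homogenate should kill, while permeate survival should match seawater. If it falls short, refilter or use 300 kDa. Do this for your own batch, because 500 kDa has had little validation, particularly with homogenate applied directly.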